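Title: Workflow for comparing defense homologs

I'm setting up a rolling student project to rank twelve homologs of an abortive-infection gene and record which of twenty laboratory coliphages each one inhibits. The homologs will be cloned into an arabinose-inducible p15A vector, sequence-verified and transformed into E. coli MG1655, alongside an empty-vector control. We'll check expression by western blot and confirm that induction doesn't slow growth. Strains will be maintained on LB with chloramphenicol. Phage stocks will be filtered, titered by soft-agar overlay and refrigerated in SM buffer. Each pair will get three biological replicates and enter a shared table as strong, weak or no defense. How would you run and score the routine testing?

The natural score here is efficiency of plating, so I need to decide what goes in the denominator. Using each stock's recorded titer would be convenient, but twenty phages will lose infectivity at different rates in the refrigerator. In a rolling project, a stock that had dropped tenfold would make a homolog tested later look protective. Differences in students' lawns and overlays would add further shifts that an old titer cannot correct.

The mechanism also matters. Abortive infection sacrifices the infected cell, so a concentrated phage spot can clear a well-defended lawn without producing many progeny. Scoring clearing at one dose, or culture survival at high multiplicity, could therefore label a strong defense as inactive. Low doses and a same-day empty-vector control deal with these problems, but I still have to ask whether a normal plaque count means no defense. A plaque needs only enough progeny per round to keep spreading. A homolog could cut that output severalfold and leave about as many plaques as the control, even though the loss would multiply into a large difference over a few cycles. All three replicates could then agree on a false negative, and partly effective homologs could not be ranked. I need a readout that follows the number of progeny.

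I would therefore pair each plating test with a liquid infection at 0.001 to 0.01 phage per cell, running induced homolog and empty-vector cultures together. After about three hours, with the control amplified at least a hundredfold but short of its plateau, I would remove the cells and titer on a defense-free host. The log ratio of control to homolog yield gives the ranking for each phage. Nearly blocked multiplication or a large plating drop is strong, a reproducible partial reduction is weak, and only a pair unaffected in both tests is entered as "no defense detected".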